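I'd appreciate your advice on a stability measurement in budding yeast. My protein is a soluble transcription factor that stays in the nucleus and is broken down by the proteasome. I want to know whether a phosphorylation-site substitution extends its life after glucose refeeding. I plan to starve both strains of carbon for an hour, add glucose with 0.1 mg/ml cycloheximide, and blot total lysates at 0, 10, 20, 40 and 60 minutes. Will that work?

Your protein is soluble and nuclear, so its lifetime involves no journey between endosomes and the plasma membrane. That matters because the same dose at refeeding prevents detectable surface return of the plasmid-expressed permease Fur4-GFP in starved *vps37Δ* yeast. Someone measuring that return has to omit cycloheximide and switch off the promoter. You are measuring proteasomal loss of a protein with no such recycling step, so the standard chase is appropriate.

Grow both strains to the same density and starve them identically. Take the zero sample as you add glucose and drug, then harvest equal volumes at your chosen times, stopping degradation immediately in each. Quantify unsaturated bands against a stable loading control and express each as a fraction of its own strain's starting signal.

If the decay is exponential, fit a rate constant k and calculate the half-life as ln(2)/k. Add earlier samples if most of the protein is gone by ten minutes. Go ahead with cycloheximide as planned, and compare the two half-lives across independent cultures.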